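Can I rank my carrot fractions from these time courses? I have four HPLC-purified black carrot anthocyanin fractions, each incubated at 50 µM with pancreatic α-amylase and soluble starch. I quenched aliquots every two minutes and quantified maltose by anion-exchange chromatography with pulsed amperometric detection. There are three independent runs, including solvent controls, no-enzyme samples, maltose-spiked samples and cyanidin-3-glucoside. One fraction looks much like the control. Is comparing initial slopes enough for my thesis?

Yes, initial slopes will do the job.

Black carrot preparations can cause trouble when amylase activity is read as chloronitrophenol color at 405 nm. Even after purification, they can make product release look faster than it is, so an inhibitor seems inactive, and no-enzyme blanks don't fix it. A null from that assay needs confirming without light. You separated maltose on a column and detected it electrochemically, so your measurement is already non-optical. There is no product absorbance to inflate and no reason to book a calorimeter.

Here is how to work it up:

1. Turn peak areas into maltose concentrations using your calibration, allowing for dilution during quenching. Look over the spike recoveries as you would for any chromatographic assay.
2. Take away any maltose found in the corresponding no-enzyme samples.
3. Fit a straight line to the early points of each time course, stopping before it bends. Its gradient is your initial rate.
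4. Within each run, divide each fraction's rate by the solvent control's. Subtract that ratio from one and multiply by 100 for percent inhibition.
5. Summarize the three runs with means and confidence intervals. To test differences, use an analysis of variance with run as a block, adjusting for multiple comparisons.
6. List the fractions from most to least inhibitory, showing cyanidin-3-glucoside beside them.

If that one fraction still matches the control, write that it showed no detectable inhibition at 50 µM and give the interval. Some preparations really do very little, and acylation is no guarantee of strength.

Labs disagree about how black carrot compares with cyanidin-3-glucoside, so verify your stock concentrations and judge that from your own reference, run with the same enzyme, starch and pH. Finally, a single dose gives you an ordering only. Inhibition constants would require varying both inhibitor and substrate.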